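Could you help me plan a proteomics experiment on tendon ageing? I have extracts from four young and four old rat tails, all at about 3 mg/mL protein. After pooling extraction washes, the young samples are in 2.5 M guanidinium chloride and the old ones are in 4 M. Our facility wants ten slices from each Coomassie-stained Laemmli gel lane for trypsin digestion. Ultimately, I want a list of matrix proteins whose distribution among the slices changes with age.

Your slice comparison depends on lanes running alike, so match the salt first. Guanidinium precipitates dodecyl sulfate and disturbs stacking, and in an ordinary run your unequal concentrations could masquerade as an age effect. You can usually manage this without cleanup.

1. Bring everything to 3 M. Per 100 µL, add 10 µL of 8 M guanidinium chloride to young extracts and 33 µL of water to old ones. Recalculate protein concentrations for equal loading.
2. Mix four parts extract with one part 5× Laemmli buffer, boil, and load promptly.
3. Run at 80 V until the wells contain precipitate and the dye has entered the stacking gel. Flushing sooner could wash away protein.
4. Turn off the power, flush the wells, and replace the running buffer in the gel compartment.
5. Finish the run, stain, and check for even widths and distinct bands before cutting at matching positions.

Such lanes can support protein identification, but evidence is limited and recovery is unmeasured. Before committing your extracts, run known proteins with and without guanidinium, several lanes apart, to look for losses or shifts.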